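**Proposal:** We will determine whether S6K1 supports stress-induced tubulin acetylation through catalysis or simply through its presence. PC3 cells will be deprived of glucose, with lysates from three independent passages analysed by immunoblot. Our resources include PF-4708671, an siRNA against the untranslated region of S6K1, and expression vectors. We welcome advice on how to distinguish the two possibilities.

**Review:** This aim depends on a tool that removes one job of a protein and leaves the rest. Jobs housed in one molecule are often lost together, inflating the apparent importance of the one targeted. A yeast origin recognition complex mutant used to block ATP hydrolysis, for example, also binds DNA poorly in stringent assays.

Your tempting choice is the inhibitor, since the protein remains. But if it also disables a non-catalytic role, you would wrongly declare catalysis necessary.

That risk is real. Stress reduces both S6K1 activity and Thr389 phosphorylation, whereas PF-4708671 produces an inactive, hyperphosphorylated kinase. In PC3 cells it lowers acetylation even without stress, possibly by draining the dephosphorylated pool.

Please build the aim on depletion and rescue, comparing wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1, and allowing for S6K2 compensation. The outcome is open. If you include the drug, use about 10 µM for three hours, add unstressed and S6K1-depleted arms, and measure phospho-S6, phospho-Thr389 and nuclear versus cytoplasmic S6K1.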